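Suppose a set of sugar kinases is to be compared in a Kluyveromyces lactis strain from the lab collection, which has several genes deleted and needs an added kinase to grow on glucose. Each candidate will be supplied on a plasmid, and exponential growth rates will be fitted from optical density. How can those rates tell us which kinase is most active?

A rescued cell's growth rate arises from two things: the flux its added enzyme supplies, and what the rest of the cell can sustain. As a rough model, write μ = min(kA, C), where A is enzyme activity, k is a conversion factor and C is the host's ceiling.

Every enzyme with A above C/k then gives μ = C. With a low ceiling, μ(candidate)/μ(native) equals 1 even for poor enzymes. Such flattening occurs with pyruvate decarboxylases in one Saccharomyces cerevisiae host, where it hides roughly 30-fold activity differences. For these kinases, it must be tested.

Since dividing by native rescue cancels C, two further references are needed: the wild-type parent and a weak but functional kinase. Grow both in replicate in the assay medium, alongside native rescue and empty vector. Require μ(native)/μ(parent) of about 0.7 or more, and μ(native) clearly above μ(weak). Failure does not reveal what limits growth.

If both conditions hold, rank by growth, confirming marginal cases by assay. Otherwise, measure A in extracts, or recreate the deletions in a healthy parent and test both conditions again.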